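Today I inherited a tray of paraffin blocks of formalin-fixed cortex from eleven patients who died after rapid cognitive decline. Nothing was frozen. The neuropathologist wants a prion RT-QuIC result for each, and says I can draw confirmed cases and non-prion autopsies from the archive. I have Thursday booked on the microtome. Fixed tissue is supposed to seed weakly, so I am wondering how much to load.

My instinct is to load heavily, since inhibition matters little after dewaxing. But would our negatives stay flat at 10⁻² or 10⁻³? That varies between laboratories, so I need dozens, processed identically.

Cutting comes first, though. A chance reaction might vanish on a rerun, whereas prions from the previous block could keep fooling me. I'll budget two new blades per block, one for defacing and one for sampling, plus spares for recutting anything doubtful.

Only then will I fix one reporting dilution, wherever confirmed cases and negatives separate best. My first candidate is 10⁻⁴ tissue, or 1:1,000 from 10% homogenate.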